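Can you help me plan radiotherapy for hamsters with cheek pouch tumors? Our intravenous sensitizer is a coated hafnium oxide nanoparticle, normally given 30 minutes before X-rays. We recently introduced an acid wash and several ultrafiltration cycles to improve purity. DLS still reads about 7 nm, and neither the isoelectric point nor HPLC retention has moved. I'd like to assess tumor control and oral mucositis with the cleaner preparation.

Establish the delay afresh. At this diameter, growth of 1–2 nm can escape your checks yet slow urinary elimination, leaving sensitizer circulating through irradiated mucosa.

Compare old and cleaned preparations using Taylor dispersion. Because the link to size is tentative, test both in hamsters whatever the result. At treatment dose, quantify hafnium in blood, tumor and mucosa at 30 minutes, 1, 4 and 24 hours and one week, with three or more animals each. Deliver X-rays when blood and mucosa have largely cleared and tumors still hold plenty, even if uptake peaked earlier.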